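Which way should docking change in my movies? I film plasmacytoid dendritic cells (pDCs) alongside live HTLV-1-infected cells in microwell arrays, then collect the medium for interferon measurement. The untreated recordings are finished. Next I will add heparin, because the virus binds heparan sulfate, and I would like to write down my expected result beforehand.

Most people would start by predicting less docking, borrowing from free-virion experiments. Predict more docking and more interferon instead. Your virus sits in an intact surface matrix, where it is probably shielded, and heparin's long chains may tether that matrix to pDCs.

Using one donor and infected line per comparison, titrate heparin, score contacts at 4–5 hours, and assay interferon at 20–24 hours. If both rise while responses to a soluble TLR7 agonist stay unchanged, adhesion is supported, although the mechanism remains unproven. Assay transmission separately, as it may not move.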